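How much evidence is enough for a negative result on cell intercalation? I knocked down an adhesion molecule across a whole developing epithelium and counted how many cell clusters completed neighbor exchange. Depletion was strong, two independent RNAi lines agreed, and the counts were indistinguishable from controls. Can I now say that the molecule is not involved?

You can say that exchange finishes after tissue-wide depletion. You have yet to test what happens when a depleted cell sits beside a normal one. A junction's fate can depend on its adhesion relative to its competitors, and lowering adhesion everywhere may leave their ranking intact. Another RNAi line shares that blind spot.

Express the same RNAi in small, marked clones. Map the depleted cells in each cluster and immediately around it, since adhesion at the perimeter can affect the exchange inside. Then make separate bins for depletion in the pair losing contact, the pair gaining it, and the surrounding cells, splitting each by whether one or both partners are affected. Resist making a single "mosaic" bin, where insensitive arrangements can swamp sensitive ones.

When normal clusters have finished, calculate the proportion in each bin that is unexchanged, stalled, or missorted. Compare it with unaffected clusters nearby and with your uniform knockdown. Defects peculiar to mixed clusters suggest sensitivity to imbalance, though they do not establish that imbalance normally drives exchange. Evidence for this behavior comes from only a couple of fly retinal proteins, so your bins may all be normal. If they are well filled, your negative result will then be much stronger.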